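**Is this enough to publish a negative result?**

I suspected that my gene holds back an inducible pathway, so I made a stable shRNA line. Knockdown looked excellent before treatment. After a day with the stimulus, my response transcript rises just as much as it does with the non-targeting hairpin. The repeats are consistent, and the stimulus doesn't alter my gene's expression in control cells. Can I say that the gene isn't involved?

**Best answer:** First measure your gene in the treated knockdown samples you harvested. Silenced transcripts can recover during stimulation while controls show nothing, leaving little difference to test.

Take ΔCq as target minus reference, then compare 2^−(ΔCq_knockdown − ΔCq_control) between mock and treated samples. If treatment brings it near 1, your negative is inconclusive, and you should switch to a knockout or an acute inhibitor. How often this happens is unknown. If blots show depletion throughout treatment, consider saturation, bypass, redundancy or a real absence of effect.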